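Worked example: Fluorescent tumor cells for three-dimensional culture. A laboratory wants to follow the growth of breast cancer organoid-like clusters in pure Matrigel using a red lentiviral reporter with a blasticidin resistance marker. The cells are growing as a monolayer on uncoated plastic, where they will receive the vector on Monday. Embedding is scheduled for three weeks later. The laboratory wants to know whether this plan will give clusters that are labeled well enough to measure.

The fraction of cells that a lentiviral vector labels depends on whether the vector can reach them. Set Matrigel is a strong barrier, so vector added to the medium above embedded organoids labels almost none. When labeling must follow gelation, the remedy is to embed in Matrigel mixed 1:1 with 0.5 wt% alginate microgels, which admits vector far better than the properties of either bulk material suggest.

In this example, the cells receive the vector as a monolayer. Only liquid medium lies above them, and the reporter will have integrated long before they encounter Matrigel. The plan is sound, and the ordinary procedure applies.

1. Plate the cells so that they are healthy and subconfluent on Monday. Reserve a well that will receive no vector.
2. Add vector to the medium, using a short dose series if the line has not been transduced before. Replace the medium after the usual exposure, commonly overnight.
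3. Wait about three days and measure the fraction of red cells against the vector-free well. Choose a dose that gives useful expression without harming growth.
4. Apply blasticidin at a concentration known to kill the parental line. Continue until the vector-free cells are dead, then expand the survivors.
5. Confirm that nearly all surviving cells fluoresce. Sort them if expression is too uneven for imaging.
6. Suspend the cells in cold, pure Matrigel, dispense it, and let it set at 37 °C before adding medium.
7. Image the growing clusters, checking both how many are red and how evenly the cells within them are labeled.

Daughter cells inherit the integrated reporter, so no vector needs to enter the gel. Preparing microgels would add several days of work without improving labeling. If the signal is weak, examine vector dose, selection and reporter silencing.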